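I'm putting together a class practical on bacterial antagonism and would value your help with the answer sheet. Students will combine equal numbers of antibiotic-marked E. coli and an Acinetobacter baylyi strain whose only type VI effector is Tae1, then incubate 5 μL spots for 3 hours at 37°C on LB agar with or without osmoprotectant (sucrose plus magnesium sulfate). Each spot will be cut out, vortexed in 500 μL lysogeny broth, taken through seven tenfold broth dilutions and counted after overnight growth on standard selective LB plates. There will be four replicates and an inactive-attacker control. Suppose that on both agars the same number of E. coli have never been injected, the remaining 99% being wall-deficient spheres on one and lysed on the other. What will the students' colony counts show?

Let's walk a wall-deficient sphere through the protocol and ask whether it could recover and be counted as a cell that escaped attack. Spheres outnumber uninjected cells 99 to one, so recovery of only about 1% would double our count.

On the supplemented agar, sucrose balances the sphere's internal pressure and magnesium stabilizes its outer membrane. We then drop it into ordinary broth, which dilutes that support as well as suspending the cells. Vortexing adds shear, which rods tolerate far better than spheres. LB contains salt, but our unsupplemented agar already shows that this is not enough to keep the victims intact.

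Could the agar plug carry over enough protectant? A plug of roughly 50 μL would be diluted about tenfold in the first tube, and each transfer cuts that tenfold again. Any sphere still intact then lands on standard selective LB, where it must rebuild its wall and divide without support. The antibiotic removes the attacker, ending further injections, but does nothing to repair existing damage. Recovery near 1% is unlikely after all this. Uninjected rods, meanwhile, tolerate these steps whichever agar they came from, and we have stipulated that their numbers are equal.

For the answer sheet, we expect about the same E. coli colony count from both agars, each far below the inactive-attacker control. The drop will be roughly a hundredfold, or two dilution steps, if the control total matches the total of victims plus survivors, and larger if the control has grown more during the three hours. Osmoprotectant keeps victims intact on the spot, but they burst or fail to grow during dilution and plating, so colonies report the cells that escaped injection. A phase-contrast look before dilution would show students the difference that the counts cannot.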